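Lock an uncertain part of a model, and the parts left free will compensate for its error.

Wastewater analysts often represent each viral lineage by one reference pattern of mutations. Real genomes carry extra mutations, so the fit shifts abundance between relatives and invents minor lineages. Deeper sequencing doesn't help.

Evolutionary biologists may describe a continuous culture as having discrete generations. For a strongly beneficial variant, the fitted rate of appearance absorbs the model's timing errors and comes out too high, although the curve matches well. In both cases, the usual error bars miss the bias.

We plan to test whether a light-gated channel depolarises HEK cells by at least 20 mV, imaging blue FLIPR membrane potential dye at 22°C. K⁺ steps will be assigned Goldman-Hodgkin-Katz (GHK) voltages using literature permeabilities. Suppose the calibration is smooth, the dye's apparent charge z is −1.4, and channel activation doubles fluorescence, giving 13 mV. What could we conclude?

Here too, an estimate rests on untested inputs that the fit must accommodate.

| Case | Locked | Compensates |
|---|---|---|
| Wastewater | Reference patterns | Abundances |
| Culture | Population model | Appearance rate |
| Dye | Permeabilities | Apparent charge |

Excessive Na⁺ and Cl⁻ terms attribute the calibration's brightening to too few millivolts. The dye looks oversensitive, and an adequate channel could be rejected.

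Limited voltage-clamp evidence puts z near −0.7, so a magnitude of 1 or more suggests underestimation. Multiplying by 1.4/0.7 gives a provisional 25 mV.

It is better to refit the raw data. Regress log fluorescence on log K⁺, using steps above 10 mM and an intercept, and read |z| from the slope. This Nernst calibration can come within about 10% of clamp, but brings its own assumption, K⁺ dominance, which can fail even in HEK cells. A slope of 0.6–0.7 would support a response above 20 mV. One well below 0.6 may overestimate it twofold or more, and needs electrical verification first.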